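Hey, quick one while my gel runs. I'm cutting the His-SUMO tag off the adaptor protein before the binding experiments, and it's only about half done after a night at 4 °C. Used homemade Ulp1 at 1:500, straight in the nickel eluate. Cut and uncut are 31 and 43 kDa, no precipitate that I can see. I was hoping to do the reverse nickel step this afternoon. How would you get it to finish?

Add more Ulp1 and warm it up. I'd go to about 1:50 by mass, add fresh DTT or TCEP to 1 mM, and give it one to two hours at room temperature, provided the adaptor tolerates that. Half cleavage with no precipitate most likely means too little active enzyme. Homemade preps vary, Ulp1 needs its catalytic cysteine reduced, and the imidazole and salt in a nickel eluate slow it down. Use a fresh aliquot if you have one.

You need the imidazole out for the reverse nickel anyway, so do that first. Run it through a desalting column into 20 mM Tris pH 8, 150 mM NaCl and your reducing agent, keeping more salt if the adaptor needs it, then add the enzyme. Dialysis will be too slow for this afternoon. Check a sample on a gel after an hour, beside the overnight one.

At the same time, put 20 µL at 30 °C with Ulp1 at about 1:10. If that goes to completion, the bulk just needs more enzyme or time. If it stays at half, either the enzyme is dead or the remainder is inaccessible, often as soluble aggregate. A SUMO fusion that you know cuts well, or someone else's Ulp1, will tell you which. I wouldn't chase a resistant fraction, since you don't want it in binding experiments.

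Either way, you can do the reverse nickel today, because uncut protein stays on the resin with the His-SUMO and the Ulp1, if that is His-tagged. Load in 10 to 20 mM imidazole, collect the flow-through and a wash, then elute and keep the bound material for another digest. Check that your resin tolerates DTT, or use TCEP.

If the adaptor forms dimers, cut and uncut chains can pair up and stay on the nickel together, so it would then be worth waiting for a fuller digest. Finish with gel filtration to remove aggregates and get into your binding buffer.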